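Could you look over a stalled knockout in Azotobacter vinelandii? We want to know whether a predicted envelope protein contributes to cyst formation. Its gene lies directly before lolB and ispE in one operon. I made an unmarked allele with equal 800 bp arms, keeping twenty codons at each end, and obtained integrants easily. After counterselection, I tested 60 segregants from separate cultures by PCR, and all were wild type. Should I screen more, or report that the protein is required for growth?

Data like yours arise when the second crossover can produce two alleles but only one yields colonies. With equal arms and no fitness cost, about half should be mutant. Zero among n independent segregants gives a 95% upper bound near 3/n, or 5% here, so more screening is a poor investment.

However, the cost may come from lolB and ispE, which are normally essential. Even an in-frame deletion can remove an internal promoter or destabilize their transcript, and twenty terminal codons need not prevent either. I would proceed as follows.

1. Check the neighbors' essentiality and how this locus has been disrupted in relatives. In Pseudomonas aeruginosa, the gene before lolB can be replaced by a cassette facing along the operon, although it resists in-frame deletion.
2. Put a resistance cassette suitable for your strain between your existing arms, transcribed toward lolB. This is the change that matters most. Include its own promoter and no trailing terminator, which rules out omega interposons.
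3. Preserve the ribosome-binding site and start codon of lolB, even where they overlap your target.
4. Counterselect with the cassette's antibiotic present, so that wild-type revertants cannot grow.
5. Confirm loss of the vector and every intact target copy. Single crossovers are resistant too, and Azotobacter can carry many chromosome copies.
6. Leave the cassette in, since excision would remove a promoter the cells may depend on.
7. Compare lolB and ispE transcripts with wild type, as they could rise or fall. Assign a cyst defect to your gene only if that gene alone restores encystment in trans.

If replacement also fails, express the downstream genes from another site and repeat the deletion before claiming essentiality.

The precedent is qualitative and covers one locus in one strain, and the promoter explanation is an inference. You can probe it by building the reversed cassette too. Recovery in only one orientation would point to effects on the neighbors.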